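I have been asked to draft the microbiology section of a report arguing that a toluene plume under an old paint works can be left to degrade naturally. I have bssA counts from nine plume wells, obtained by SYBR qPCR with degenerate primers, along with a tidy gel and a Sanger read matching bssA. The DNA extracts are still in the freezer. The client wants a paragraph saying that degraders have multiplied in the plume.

That paragraph depends on the counted molecules being bssA, which I don't yet know. Degenerate primers can copy unrelated genes, and SYBR counts them all. Products of similar length share a band, and a Sanger read can hide many individually rare sequences. I can't call these numbers conservative just because the primers miss some variants.

First I need uncontaminated wells from this site, processed identically. Plume values near that background won't count as enrichment.

Next I'll deep-sequence products from high, low and background wells. Every primer in the mixture gets adapters, and I'll keep the qPCR proportions so that the library resembles what was counted.

I'll merge and quality-filter the reads, cluster them at about 97% identity, and search a general nucleotide database, since a bssA collection alone couldn't identify unrelated genes. My starting requirement is 70% identity and coverage against a known bssA. I'll read the annotations too, because a strong hit may be to another gene, and place candidates in a tree with verified references and pyruvate formate lyase as the outgroup.

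Then I'll label each cluster target, off-target or unresolved. For each sample, f = target reads / total quality-filtered reads, calculated with and without unresolved reads as target. Apparent copies multiplied by f gives me a sensitivity check. It isn't a validated correction, because purification and reamplification alter proportions.

The deciding question is whether the plume still exceeds background afterwards. If it doesn't, or f is low, we redesign the primers around confirmed local sequences and retest.

If the draft is due before sequencing, I'll write "apparent copies, possibly inflated by non-specific amplification". I won't call that an upper bound, given extraction losses and missed variants. I'll also request benzylsuccinate measurements, since genes show only potential. Genes and metabolites don't always occur together, and the absence of either wouldn't exclude degradation.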